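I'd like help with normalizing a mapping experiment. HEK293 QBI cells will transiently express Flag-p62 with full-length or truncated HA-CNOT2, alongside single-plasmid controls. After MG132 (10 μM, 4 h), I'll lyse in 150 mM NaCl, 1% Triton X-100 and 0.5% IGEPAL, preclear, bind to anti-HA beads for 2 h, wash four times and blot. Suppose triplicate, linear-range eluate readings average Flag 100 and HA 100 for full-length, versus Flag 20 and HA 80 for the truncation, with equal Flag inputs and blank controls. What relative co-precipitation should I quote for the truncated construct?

The obvious reading is to divide recovered prey by recovered bait. Full-length CNOT2 gives 100/100 = 1.00, and the truncation gives 20/80 = 0.25. The raw Flag signal falls to 20%, but a little of that fall reflects having less bait on the beads.

That calculation would fail if the HA signal did not represent comparable amounts of the two baits. Each construct carries the same tag, so HA reports molecules and needs no correction for molecular weight. Proteins of different sizes can transfer somewhat differently, but erasing this effect would require the truncated bait to be overestimated fourfold, which is unlikely with ordinary transfer. Your readings are in the linear range, equal Flag inputs exclude a difference in available p62, and the blank controls leave no appreciable background to subtract.

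MG132 also deserves a thought, because it causes ubiquitinated proteins to accumulate and p62 binds ubiquitin. Both constructs receive the same four-hour treatment, lysis and washes, however, and differences in bait recovery are handled by the HA denominator. Whether the association is direct or partly mediated by ubiquitin bears on its mechanism, but it does not change how much p62 co-precipitates per unit of bait under these conditions.

Calculate Flag/HA for each replicate, divide by the matching full-length value, and report the mean and standard deviation. This may differ slightly from the ratio of the averages you supplied.

The straightforward reading holds. Quote the truncation's bait-normalized p62 co-precipitation as about 25% of full-length, a fourfold reduction, in MG132-treated cells.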